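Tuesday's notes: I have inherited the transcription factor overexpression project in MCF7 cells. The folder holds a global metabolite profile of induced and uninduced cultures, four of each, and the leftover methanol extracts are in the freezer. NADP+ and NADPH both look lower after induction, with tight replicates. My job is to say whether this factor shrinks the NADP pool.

Tight replicates only tell me that the measurement repeats. If induction changes the extract's chemistry, it could also change cofactor decay or ionization, and even the sign could be false. I have no good estimate of that risk without measuring again.

Today I'll see whether nicotinamide riboside, pentose phosphates and NADP-dependent products fit a decrease. A mismatch would warn me, though a match won't settle it.

The leftovers are tempting, but no standard curve brings back degraded NADPH. I need five fresh wells per condition, plus protein and spike wells. As soon as the medium is off, I'll add cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid, ice for three minutes, and neutralize each 100 µL with about 9 µL of 15% ammonium bicarbonate. A cold spin and same-day targeted LC-MS follow, with new curves for both forms.

Separate spikes into the solvent will reveal conversion and recovery, (spiked − unspiked) / added, in each condition. Once any recovery gap proves much smaller than the effect, I'll report total moles over protein, noting whether the old profile agreed.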